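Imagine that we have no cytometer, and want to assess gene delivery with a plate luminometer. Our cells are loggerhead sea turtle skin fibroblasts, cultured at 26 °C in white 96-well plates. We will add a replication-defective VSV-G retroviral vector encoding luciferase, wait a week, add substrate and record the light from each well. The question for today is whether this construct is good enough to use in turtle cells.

A quick experiment could condemn a construct that works. You leave the plate at 26 °C throughout, see a feeble glow and conclude that the promoter is weak in reptiles. But light output depends on how many cells received the gene, and at 26 °C few of these cells do. Infect them at 37 °C and you reach approximately a third. Changing the detector changes none of that, because the loss occurs days before you take a reading.

Why does warmth help? Perhaps the vector's enzymes need it, or perhaps the cells take particles in faster; the cause remains open. The improvement itself is settled, so you can go directly to the procedure.

First, seed two plates and let the cells attach at 26 °C. Keep them subconfluent. One plate will hold your test wells and some wells with no vector. The other holds only wells with no vector.

Second, at biosafety level 2, add the vector and move the test plate to 37 °C for 12 to 20 hours. Underline that step. The companion plate stays cool.

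Third, replace the medium on both plates and put both at 26 °C for the week. Don't reason that if one warm night is good, seven must be better. You have no grounds to expect the cells to tolerate it.

Fourth, compare live cell numbers in the warmed and unwarmed wells that had no vector. Fewer cells also means less light, and this comparison tells you what the heat cost.

Finally, add substrate, read the plate and subtract the background from untreated wells. Remember that you are measuring total expression, which is not a percentage of cells.

With a different reptile, you would first compare its growth temperature, 30 °C and 37 °C. With loggerhead fibroblasts, infect warm, grow cool and judge the construct on that plate.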